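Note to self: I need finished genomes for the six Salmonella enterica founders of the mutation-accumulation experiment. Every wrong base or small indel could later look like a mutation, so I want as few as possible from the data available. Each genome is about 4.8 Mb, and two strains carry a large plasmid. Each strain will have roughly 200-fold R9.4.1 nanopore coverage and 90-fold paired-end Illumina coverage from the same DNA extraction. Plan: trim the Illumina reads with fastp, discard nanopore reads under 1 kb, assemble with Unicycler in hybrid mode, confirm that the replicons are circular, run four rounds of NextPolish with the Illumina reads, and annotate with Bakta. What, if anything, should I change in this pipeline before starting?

You have ample coverage of both kinds, and using one extraction removes most worries about the read sets representing different cultures. Trimming with fastp and annotating with Bakta are fine. The 1 kb cutoff is also harmless for the chromosome and large plasmids.

The question is where errors would survive. R9.4.1 reads make systematic mistakes in homopolymers and at methylated motifs, but 90-fold Illumina coverage should correct nearly all of those in unique sequence. That leaves repeats, including the seven rRNA operons, insertion sequences and related prophage segments.

This is where the assembler matters. Hybrid Unicycler builds a short-read graph and then uses long reads to bridge it. Nearly identical repeats can collapse in that graph, so one copy may inherit another's bases even though the chromosome closes neatly. Confirming circularity would not reveal this. Starting from short reads makes sense when long reads are scarce, but at 200-fold you should have plenty spanning each repeat, provided the DNA is not badly sheared.

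Four rounds of NextPolish would not reliably repair the damage. Short reads that fit several copies can be placed on the wrong one, and repeated polishing can introduce errors once the easy corrections are exhausted.

I would therefore assemble from the long reads first. Use Trycycler to build a consensus from Flye, Raven and miniasm/Minipolish assemblies of read subsets, then run Medaka with the model matching your basecaller. Replace NextPolish with one pass of Polypolish, which considers all placements of each short read, followed by Pypolca in careful mode, and annotate last. Make two checks before freezing the references. Assemble the Illumina reads that fail to map, since long-read assembly can lose small plasmids. Then run each founder's own reads through your eventual mutation-calling pipeline and inspect every call against both read sets. I am confident this is the better route for your data, and I expect at most a handful of errors per genome, mainly in long homopolymers and repeats.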